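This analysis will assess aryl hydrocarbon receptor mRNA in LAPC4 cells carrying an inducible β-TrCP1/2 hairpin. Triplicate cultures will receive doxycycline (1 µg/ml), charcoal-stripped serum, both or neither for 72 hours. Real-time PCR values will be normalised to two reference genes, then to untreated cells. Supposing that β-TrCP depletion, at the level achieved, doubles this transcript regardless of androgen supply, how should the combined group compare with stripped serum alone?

Both groups in this comparison receive stripped serum, so whatever stripping does to the transcript is shared. If stripped serum alone gives a value S relative to untreated cells, an androgen-independent doubling gives 2S in the combined group. Dividing both by the same untreated value leaves their ratio intact.

I do wonder about doxycycline, since it accompanies the knockdown and this receptor senses foreign chemicals. To mimic or cancel the effect, though, the drug would have to roughly double or halve the receptor's own mRNA. Receptor activation mainly raises target transcripts such as CYP1A1, rather than the receptor's transcript, and doxycycline is not a classic potent agonist. It can affect mitochondrial translation over 72 hours, but 1 µg/ml is an ordinary induction dose, and I see no particular reason for a change of that size in this message. Doxycycline-treated cells lacking the hairpin would document this, but the possibility doesn't alter my prediction.

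I also consider whether slower growth in stripped serum shifts the reference genes. Any shift caused by the serum cancels between these two groups. Hiding the doubling would require the two references to rise about twofold on average specifically with knockdown, which seems unlikely.

I expect the combined group to show about twice as much aryl hydrocarbon receptor mRNA as stripped serum alone, corresponding to a reference-normalised Ct about one cycle lower. If stripped serum alone read 1.5 relative to untreated cells, for example, the combination should read about 3.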